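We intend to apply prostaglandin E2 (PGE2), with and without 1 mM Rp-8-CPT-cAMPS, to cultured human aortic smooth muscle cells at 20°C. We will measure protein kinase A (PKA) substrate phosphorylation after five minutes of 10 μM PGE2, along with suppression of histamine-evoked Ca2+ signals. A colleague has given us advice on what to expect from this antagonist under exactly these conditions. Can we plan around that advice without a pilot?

Yes, the behavior is established for your cells, temperature and drugs. The antagonist partly lowers PGE2-evoked phosphorylation, leaves maximal Ca2+ suppression intact and makes the cells about threefold less sensitive. With 8-Br-cAMP, the maximum survives even though evoked phosphorylation vanishes.

The design follows from what each assay records. A blot pools the PKA substrates that its antibody detects, whereas suppression is one downstream response with its own ceiling. For illustration, describe that response by a curve of unit slope:

S = Smax × C / (C + K)

Here C is the PGE2 concentration and K is its half-maximal value. The antagonist preserves Smax and turns K into about 3K. At C = 100K, suppression moves from 100/101 to 100/103 of maximum, or from 99% to 97%. At C = K, it drops from 50% to 25%. A saturating dose therefore hides an effect that a whole curve exposes.

Locally saturating cAMP might explain the preserved ceiling, but your prediction does not depend on that unproven idea. Skip the pilot, plan for weaker bands, and fit Smax and K from full curves in the main experiment.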